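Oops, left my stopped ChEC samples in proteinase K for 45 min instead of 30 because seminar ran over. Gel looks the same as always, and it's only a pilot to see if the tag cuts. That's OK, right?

Yes, that's fine. The stop buffer has already shut down the MNase, and proteinase K doesn't harm DNA, so an extra 15 minutes just digests the protein a little more thoroughly. Carry on and read the pilot as usual.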